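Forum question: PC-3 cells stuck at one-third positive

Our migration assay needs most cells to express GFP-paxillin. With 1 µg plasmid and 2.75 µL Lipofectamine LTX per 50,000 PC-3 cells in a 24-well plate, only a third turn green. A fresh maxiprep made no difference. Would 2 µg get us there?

Best answer: Adding plasmid is the usual fix, but it assumes delivery is limiting. PC-3 takes up DNA readily, and the excess probably triggers innate defenses that suppress expression. A tenth of your dose may give substantially more green cells.

Compare 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, all with 2.75 µL lipid. Add no empty vector, since that is foreign DNA too. Count positives at 24 and 48 hours and take the lowest dose on the top plateau. The evidence is narrow, so let this series decide for your construct.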